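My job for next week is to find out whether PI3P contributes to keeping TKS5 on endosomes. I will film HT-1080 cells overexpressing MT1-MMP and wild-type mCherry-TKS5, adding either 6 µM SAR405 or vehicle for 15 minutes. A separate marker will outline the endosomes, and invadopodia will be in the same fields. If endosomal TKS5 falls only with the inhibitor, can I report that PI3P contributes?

When would a lipid reading of TKS5 mislead me? It would if my evidence were the R42A/R93A mutant, which loses MT1-MMP association along with lipid binding. I would then need the single mutants to tell which loss mattered.

But my construct is wild type. SAR405 inhibits VPS34 and takes away the lipid itself, so there is no substitution that could have broken a partner contact. I am also asking only whether PI3P contributes, which is compatible with a partner being required too. A mutant panel isn't needed for that.

I'll segment endosomes with the separate marker and measure TKS5 intensity before and after treatment, choosing cells with comparable TKS5 and MT1-MMP expression. Then I'll compare the change with that in vehicle. TKS5 at invadopodia relies on PI(3,4)P2 and persists under this treatment, which gives me a control inside each cell.

I'll run it as planned. If the endosomal signal drops with inhibitor alone, I will report that PI3P contributes to recruitment in these MT1-MMP-overexpressing cells.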